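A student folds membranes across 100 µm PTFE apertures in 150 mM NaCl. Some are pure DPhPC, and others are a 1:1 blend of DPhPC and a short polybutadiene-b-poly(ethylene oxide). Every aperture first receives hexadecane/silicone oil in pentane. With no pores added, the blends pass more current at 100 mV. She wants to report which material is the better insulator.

**1. What produces these currents?**

Ions pass through the membrane or through defects at its edge. That edge rests on oil left behind when the pentane evaporates, so each reading reflects the membrane and oil together.

**2. Does identical preparation make her ranking fair?**

No. Pure DPhPC seals with either hexadecane or hexadecane/silicone oil, whereas this hybrid is reported to leak with the mixture and seal with hexadecane alone. Her shared pretreatment may handicap one material. The evidence is qualitative and the mechanism is unknown, so she should check it on her rig.

**3. What should she do before reporting?**

She should take a silicone-free chamber and film, apply a drop of 4% v/v hexadecane in pentane, and wait two minutes before adding buffer and folding. For several independent membranes of each composition on each oil, she should calculate G = [I(V) − I(0)]/V from steady currents, checking capacitance to exclude oil plugs. If only the hybrid with silicone oil conducts excessively, the pairing is at fault. She should compare the materials using the hexadecane results.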